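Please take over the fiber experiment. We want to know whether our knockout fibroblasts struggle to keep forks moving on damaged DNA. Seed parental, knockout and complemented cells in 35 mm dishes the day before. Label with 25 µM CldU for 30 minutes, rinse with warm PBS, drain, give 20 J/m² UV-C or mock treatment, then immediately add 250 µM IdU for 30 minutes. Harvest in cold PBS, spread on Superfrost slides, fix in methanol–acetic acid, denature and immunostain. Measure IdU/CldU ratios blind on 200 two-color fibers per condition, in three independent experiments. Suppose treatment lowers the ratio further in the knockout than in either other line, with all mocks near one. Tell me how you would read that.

The ratio is meant to make each fork its own control, so I first want to check that it does so after UV. Unequal labeling or staining of the two analogs seems unlikely to explain the result, because all the mocks sit near one. CldU could sensitize DNA to UV, but it lies behind the fork, and the lines receive the same pulse and dose. Degradation of the CldU tract would tend to raise the ratio, and complementation argues against an unrelated quirk of the clone.

Baseline fork speed is harder to dismiss. UV leaves lesions at intervals along the template, so a faster fork meets more of them in 30 minutes and loses a larger share of its time to pauses. As a rough illustration, suppose there is one blocking lesion every 10 kb and each costs five minutes. A fork normally moving at 1 kb per minute would give a ratio of about 0.67, while one moving at 2 kb per minute would give 0.5, despite handling every lesion equally well.

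Mock ratios near one cannot exclude this, because any steady speed gives that value. Nor can the complemented line, since restoring the gene would also restore normal speed. I don't know that the knockout's forks are faster, but the images will already hold the answer.

I would run the experiment as written, with one addition to the analysis: compare absolute CldU and IdU tract lengths across the lines. If the knockout's CldU tracts are similar or shorter, I would be fairly confident that losing the gene impairs fork progression on UV-damaged DNA, without assigning a mechanism. If they are longer, and its IdU tracts after UV are no shorter than those of the other lines, the lower ratio risks reflecting more frequent lesion encounters, and I would not claim a defect from it.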